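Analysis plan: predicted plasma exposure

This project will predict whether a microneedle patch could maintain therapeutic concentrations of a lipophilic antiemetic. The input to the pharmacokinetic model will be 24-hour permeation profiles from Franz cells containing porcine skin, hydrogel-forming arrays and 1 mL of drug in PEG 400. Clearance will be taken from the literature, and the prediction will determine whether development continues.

The reservoir is a liquid that barely swells hydrogel, so delivery requires continued contact with skin water. A loose permeable weight could release unswollen needles, producing zeros that understate exposure.

Each inserted array will therefore sit within a 0.5 mm spacer, allowing expansion, beneath a rigid open grid clamped between donor and receiver. Dosing will follow clamping. Because that thickness is provisional, we will pilot it.

Cells showing unswollen needles and no delivery will be reported as retention failures and repeated before modelling.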